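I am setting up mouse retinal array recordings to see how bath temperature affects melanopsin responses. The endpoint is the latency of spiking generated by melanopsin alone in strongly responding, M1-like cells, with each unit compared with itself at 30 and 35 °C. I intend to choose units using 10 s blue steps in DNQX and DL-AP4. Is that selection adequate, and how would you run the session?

Yes, that selection suits your question. Blockade causes trouble when the aim is to find melanopsin input across all ipRGC types. Weak currents probably need synaptic drive to influence firing, so a census also needs a drug-free comparison of cone-matched spectra. Your endpoint, however, is spiking produced by melanopsin alone in strong responders, and those are the cells that blockade finds. Units detected only spectrally would have no such latency to measure.

Go ahead as follows.

1. Dark-adapt for 90 minutes and let the recording stabilize at the starting temperature.
2. Perfuse 80 µM DNQX with 130 µM DL-AP4. Make sure the fast responses to 500 ms flashes have gone.
3. Present 460 nm light for 10 s, ten times, at 90 s intervals. Use about 15.7 log melanopsin-effective photons/cm²/s.
4. Move a 10 s window from light onset to 15 s past offset. Retain units whose peak rate exceeds the 10 s prestimulus baseline at p < 0.0025.
5. Measure latency with a rule fixed beforehand, such as the time to half of the peak increase in rate.
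6. Change the temperature, allow it to settle, recheck the block, and repeat the steps. Alternate the temperature order between retinas so that adaptation and rundown do not mimic an effect.
7. Confirm that you have tracked the same units, since temperature alters spike shape. Then analyse the paired differences, accounting for units that share a retina.

Describe the sample as probably M1-enriched, because firing does not establish anatomical type, and restrict your conclusion to those cells. Reports on what blockade captures are mixed across laboratories, so check your selection rule in a melanopsin-knockout retina. If weak responses pass there, tighten the threshold, since purity matters more to you than coverage.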